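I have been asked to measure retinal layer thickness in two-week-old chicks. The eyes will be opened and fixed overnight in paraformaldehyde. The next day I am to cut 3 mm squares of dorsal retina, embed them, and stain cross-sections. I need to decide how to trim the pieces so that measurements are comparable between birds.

I will cut the squares as requested. I would round the corners and use a spoon if this were living chick retina for recording, where corners tend to start spreading depression that can suppress light responses. These eyes will already be fixed when I cut the retina, and fixed tissue cannot carry a wave. Straight edges will also help me orient the blocks. I will sample the same position in every eye and section perpendicular to the retinal surface, so that oblique cuts do not inflate the thickness.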